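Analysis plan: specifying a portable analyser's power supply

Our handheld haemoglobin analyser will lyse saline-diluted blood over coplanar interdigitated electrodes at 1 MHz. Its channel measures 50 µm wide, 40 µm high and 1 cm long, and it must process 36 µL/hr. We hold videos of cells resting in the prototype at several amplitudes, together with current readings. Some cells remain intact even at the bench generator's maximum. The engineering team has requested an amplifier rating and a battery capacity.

Both specifications will wait for a lysis threshold measured under flow. The existing videos cannot supply it, because negative dielectrophoresis holds resting cells over the electrode centres, where the field is weak. Pumped cells repeatedly cross the strong-field edges and may lyse within the generator's present range. Extrapolating from the videos could oversize both components, particularly since resistive power scales with voltage squared.

Dividing the required flow rate by the cross-section gives 5 mm/s, so transit takes 2 seconds. We will establish steady flow, verify that intact cells exit unpowered, and apply maximum amplitude. After several transits, a run will pass if cells enter without exiting or accumulating. We will then switch off, confirm their return, cool the chip, and repeat about 1 V lower until a run fails. Runs approaching 50 °C will be discarded.

Repeating at slower and faster speeds will cover pump variation, and effluent counts will verify completeness. The amplifier will be rated from the threshold at the fastest expected flow, and the battery from power consumption measured there.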